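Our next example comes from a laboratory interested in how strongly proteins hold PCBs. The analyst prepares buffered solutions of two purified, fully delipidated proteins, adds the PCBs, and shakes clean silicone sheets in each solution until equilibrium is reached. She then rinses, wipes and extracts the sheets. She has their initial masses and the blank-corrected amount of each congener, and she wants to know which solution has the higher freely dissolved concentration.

A silicone extract contains whatever was dissolved in the polymer, plus whatever was dissolved in any lipid the polymer absorbed. In tissue homogenates, that second contribution can differ twofold or more between organs, and fat content will not predict it. A sheet in brain may gain only half as much as one in the leaner kidney, although the evidence for that ratio is slim. With tissues, therefore, you would weigh every sheet before and after exposure and divide its apparent concentration by 1 + Kf, where f is its fractional gain and K is the lipid/silicone partition coefficient.

Now, what is in her vials? They hold buffer, PCBs and delipidated protein. There is no lipid for the sheets to absorb, so the ordinary calculation is right.

She divides each analyte amount by the initial sheet mass. Dividing again by the congener's silicone/water partition coefficient gives the freely dissolved concentration. For any given congener, the solution whose sheets hold more per gram has the higher free concentration.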